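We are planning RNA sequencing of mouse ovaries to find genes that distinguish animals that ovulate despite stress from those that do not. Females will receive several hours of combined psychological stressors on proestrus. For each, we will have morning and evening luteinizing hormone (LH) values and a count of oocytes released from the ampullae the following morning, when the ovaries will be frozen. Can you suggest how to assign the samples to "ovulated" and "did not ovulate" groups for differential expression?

A stressed mouse with no evening LH rise and nothing in her ampullae occasionally has oocytes lower in the oviduct. Most such mice have none, but the exception would put an ovary that has ovulated into your negative group and could blur the expression differences you want. Settle the labels at dissection.

Take both oviducts with the ovaries and a short piece of uterus, about 16 to 17 hours after LH is expected to peak. Include unstressed controls, and check that their ampullae are swollen with cumulus-enclosed oocytes. In buffered saline, puncture the swollen ampullae and count. Where an ampulla is unswollen or yields nothing, use fine needles to open the full length of the oviduct. Log oocyte number, position and any tissue damage against the ovary's sample number.

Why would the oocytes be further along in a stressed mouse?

Nobody knows. Ovulation might have come early, or stress might have hastened transport after ovulation at the normal hour. Frequent sampling during stress shows no early LH surge, although one has not been excluded in the rare affected mice. The observation comes from very few animals of one strain, exposed to a new cage, restraint and predator odor, so your own dissections must show whether it occurs under your conditions.

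Give each sample one of three labels: ampullary oocytes, oocytes further down, or none detected. Keep surge status in another column, for which the proestrous morning mean plus three standard deviations is a workable threshold. LH should not set the groups, because surge calls and oocyte findings occasionally disagree in either direction.

Run the main contrast between stressed mice with ampullary oocytes and stressed mice whose two oviducts were empty throughout, naming the latter "no ovulation detected by collection." Keep any mice with oocytes further down out of both groups, and report them separately as having ovulated at an unconfirmed time.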